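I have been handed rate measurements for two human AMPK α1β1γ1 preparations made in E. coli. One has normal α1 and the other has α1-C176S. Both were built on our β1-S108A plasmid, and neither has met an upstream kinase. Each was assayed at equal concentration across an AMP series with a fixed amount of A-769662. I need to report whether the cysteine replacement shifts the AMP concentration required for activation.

Could these proteins have started with different phosphorylation? That happens when bacterial wild-type autophosphorylates β1-Ser108 and C176S fails to, leaving their drug pockets unequally stabilised. But both of mine have alanine at position 108, so neither can carry that phosphate. I can compare them as supplied. I will subtract blanks, fit each AMP curve for baseline, maximum and EC50, and report the EC50 ratio with its confidence interval. I will read a reproducible shift as an effect of C176S in this S108A background.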